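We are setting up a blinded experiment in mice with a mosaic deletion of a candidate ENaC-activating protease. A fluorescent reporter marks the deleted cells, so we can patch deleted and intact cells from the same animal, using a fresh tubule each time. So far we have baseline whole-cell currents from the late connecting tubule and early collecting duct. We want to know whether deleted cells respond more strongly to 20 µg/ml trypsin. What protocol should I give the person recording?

Have them read every cell at three minutes after the solution switch, and correct that reading with mock-treated cells of the same reporter status. The trypsin response generally reaches its maximum in 3–5 minutes and then wanes, so there is no dependable plateau. These segments also gain current spontaneously. An operator who waits longer for weak responders will credit that gain to trypsin, and neither blinding nor sharing an animal prevents this.

Wash out and reapply 4 µM amiloride in two-minute cycles throughout, making sure washout is complete. In each cycle, ΔI is the current just before reapplication minus the blocked current. Record two baseline cycles, the second at −1 minute. At zero, introduce trypsin into both solutions, or perform the mock exchange.

Calculate R = ΔI(+3)/ΔI(−1), and subtract the matching mock mean from each treated cell's R. Compare these corrected values between deleted and intact cells.

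Continue past five minutes so you can overlay treated and mock time courses. The timing comes from a single laboratory, so check it in pilots and make any change for all groups before starting.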